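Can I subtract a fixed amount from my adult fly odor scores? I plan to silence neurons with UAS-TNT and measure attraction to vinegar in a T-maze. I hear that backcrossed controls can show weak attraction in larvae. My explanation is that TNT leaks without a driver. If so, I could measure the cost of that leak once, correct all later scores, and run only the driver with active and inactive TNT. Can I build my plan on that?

No, that explanation is too uncertain to support a correction. An effect of the active silencer strain alone is one possibility, but residual background or batch variation could also produce weak controls, and a batch effect would not stay fixed. The deficit is known in Drosophila melanogaster larvae at 1% propionic acid, with UAS-TNT on w1118, although that dose maximally attracts the background strain. For adults and vinegar, it is a reason to check.

1. Make four genotypes on one background: driver with active TNT, driver with inactive TNT, and each TNT line without a driver. Your two-genotype design cannot separate silencing from an effect of the active strain itself.

2. Run the three controls beside the background strain at your usual vinegar dose. Keep that dose if they match. If any is weak, try higher doses first and take the lowest that clearly attracts all three.

3. Fix the dose and test all four genotypes in the same sessions, matched for age, sex and starvation. Use the timing and group sizes established for your adult assay, with independent groups as replicates.

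4. Score each group as (O − S)/(O + S), where O is the number of flies in the odor arm and S is the number in the solvent arm.

5. Run ANOVA with post-hoc tests. Silenced flies must be less attracted than both the driverless active line and the driver with inactive TNT before you credit the neurons.

6. Check that another driver with active TNT leaves attraction intact, and seek support from a second tool, such as a receptor mutant, if you can. Limit the claim to your dose, since other doses may engage other pathways.

Drop the fixed correction and run the driverless active line in every session. That comparison is useful whether or not your leak idea is right.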